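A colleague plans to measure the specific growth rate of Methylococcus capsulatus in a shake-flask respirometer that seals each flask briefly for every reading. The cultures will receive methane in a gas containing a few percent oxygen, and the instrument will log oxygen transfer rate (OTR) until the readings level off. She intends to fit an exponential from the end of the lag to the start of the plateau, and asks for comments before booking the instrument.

On such gas, this organism's OTR starts slowing hours before it levels off, so her window would include restricted growth and underestimate the rate. She should plot ln(OTR) against time and find the first straight rise after the lag. Unrestricted growth ends where the points leave that line. She should also run several filling volumes: if larger fills plateau lower, near their predicted oxygen transfer ceilings, with methane transfer capacity to spare, the plateau reflects oxygen transfer limitation. The growth rate to report is the slope of that first straight stretch alone.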